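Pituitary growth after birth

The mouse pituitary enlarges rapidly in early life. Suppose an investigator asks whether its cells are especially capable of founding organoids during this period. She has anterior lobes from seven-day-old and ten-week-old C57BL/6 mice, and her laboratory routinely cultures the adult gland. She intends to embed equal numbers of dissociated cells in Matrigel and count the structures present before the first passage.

Using only the routine medium would bias her toward finding no difference, because the factor-rich adult formulation suppresses neonatal outgrowth. Each preparation should be divided between that formulation and a reduced one, comprising supplemented serum-free base with RSPO1, EGF, SB202190 and cholera toxin at established doses. The principal age comparison is made in reduced medium, where neonatal yield should rise many-fold while adult yield changes little. Because supporting evidence is narrow, she should verify both responses with at least three independent preparations per age. Falling adult counts would exaggerate the neonatal advantage.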